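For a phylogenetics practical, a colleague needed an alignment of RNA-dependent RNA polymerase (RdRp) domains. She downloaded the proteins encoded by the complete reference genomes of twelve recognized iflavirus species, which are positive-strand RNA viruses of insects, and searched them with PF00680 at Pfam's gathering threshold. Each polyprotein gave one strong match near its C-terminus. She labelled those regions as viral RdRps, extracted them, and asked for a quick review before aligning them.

Her labels are sound, and she can go ahead with the alignment.

A PF00680 match needs more scrutiny when the searched proteins come from cellular organisms or from samples containing their genes. The profile's source alignment has included reverse transcriptase relatives, and genomes contain many such proteins, which can score well without being viral. That is when it pays to split the alignment into RdRp and reverse transcriptase groups and see which resulting profile scores each hit higher.

Here, every input comes from the reference genome of an established iflavirus. These viruses encode an RdRp and no reverse transcriptase, and there are no host proteins in the file. Viral origin was known before the search, which served only to locate the domain. One match near the end of each polyprotein is what their genome organization predicts, so additional profiles would settle nothing.

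She should make the ordinary checks that the extracted regions are of similar length and that the catalytic motifs line up. She can then trim poorly aligned ends and build the tree for her class.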